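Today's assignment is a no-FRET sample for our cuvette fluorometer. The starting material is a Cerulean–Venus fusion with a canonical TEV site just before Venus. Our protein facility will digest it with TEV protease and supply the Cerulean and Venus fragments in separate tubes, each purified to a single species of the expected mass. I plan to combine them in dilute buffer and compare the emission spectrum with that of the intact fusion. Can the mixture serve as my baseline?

I would worry about this linker if I were relying on overnight protease co-expression in human cells. There it is only partly cut, and I would put FLAG directly after the site's final glycine to get nearly complete cleavage. My fragments, though, arrive separately purified. Any uncut fusion has already been removed, so the efficiency of the digest cannot affect my baseline. The construct can stay as it is. I will mix the fragments one to one, each at the concentration of the intact fusion, excite Cerulean and use that spectrum as my no-FRET reference.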